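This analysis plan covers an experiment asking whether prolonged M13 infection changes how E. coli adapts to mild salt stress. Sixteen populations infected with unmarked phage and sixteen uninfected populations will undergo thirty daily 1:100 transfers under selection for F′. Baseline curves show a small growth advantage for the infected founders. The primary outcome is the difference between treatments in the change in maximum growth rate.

Dilution alone can leave most populations without phage, despite faster growth and F′ selection, probably through imperfect inheritance. Both treatments will therefore receive about 1% uninfected ancestor at every transfer, grown fresh from frozen stock. Each well will get 196 µl of medium, 2 µl of culture and 2 µl of density-matched ancestor diluted 1:100. Because retention is not guaranteed and fast growth can outlast infection, we will classify every population by spotting filtrate on ancestral lawns every fifth transfer, including the last. Negative populations will undergo PCR for phage genes, and losses will be reported.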